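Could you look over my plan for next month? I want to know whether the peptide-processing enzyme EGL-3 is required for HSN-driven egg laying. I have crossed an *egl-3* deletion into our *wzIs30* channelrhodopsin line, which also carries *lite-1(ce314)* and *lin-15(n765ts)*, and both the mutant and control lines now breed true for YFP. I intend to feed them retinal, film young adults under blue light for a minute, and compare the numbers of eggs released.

Assay animals with one copy of *wzIs30*, bred afresh for each experiment. Two copies disrupt HSN development in some worms, which could lower counts with no fault in signaling. Your matched control cancels that only if the *egl-3* background is equally susceptible, and you don't know that. Heterozygotes normally have intact HSNs and respond well to light.

1. Build and genotype nontransgenic partners for both lines, retaining *lite-1* and *lin-15*.
2. Mate *egl-3; wzIs30* homozygous males to nontransgenic *egl-3* hermaphrodites. Make the equivalent control cross.
3. Pick YFP-positive late L4 hermaphrodites. Only the fathers supply YFP, so this excludes self progeny.
4. Give them 24 hours on all-trans retinal, keeping some siblings without it.
5. Record eggs in 60 seconds, latency and nonresponders for about 20 animals per group.
6. Examine HSN cell bodies, processes and vulval synapses by YFP in each genotype.

The damage has been described only qualitatively, so your own imaging matters. If mutant HSNs still look abnormal, you cannot attribute reduced laying to signaling alone.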